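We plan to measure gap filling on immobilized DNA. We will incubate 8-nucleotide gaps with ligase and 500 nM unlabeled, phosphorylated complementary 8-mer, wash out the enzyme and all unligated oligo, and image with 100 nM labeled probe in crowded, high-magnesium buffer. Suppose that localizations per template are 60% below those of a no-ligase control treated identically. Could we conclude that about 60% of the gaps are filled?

Reading lost signal as lost sites fails if a rival also shortens visits at the sites that remain. Free complementary oligo at 100–600 nM can do that in DNA gaps without a toehold, perhaps by invading frayed ends. Findings vary among labs, so when probe and competitor share a solution, check dwell and total binding against matched and mismatched oligos.

That effect needs free competitor beside the bound probe, and yours is gone before imaging starts. A ligated strand stays in its own gap, while the open gaps meet probe alone, just as in the control. The signal therefore scales with the number left open. Take the ratio to the control as planned, and report about 60% filling.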